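Can something be bathed in a reagent and barely meet it? Fungal threads soaked in a radical that should strengthen their magnetic resonance signals may gain nothing, however long you wait. Grinding them in it works, probably by bringing it close to the crowded wall polymers.

Some coarse cellulose also survives an hour in strong acid, so that its sugar content is underestimated until it is milled and swollen for longer. There too, the probable trouble is getting the liquid into the solid. I mention these because of your proposal.

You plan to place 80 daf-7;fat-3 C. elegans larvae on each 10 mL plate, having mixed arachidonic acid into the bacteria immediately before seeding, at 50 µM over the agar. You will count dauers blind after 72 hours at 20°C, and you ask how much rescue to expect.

Your animals will also be surrounded by something that must get inside to work, and whatever stays outside produces no response. Your lipid matches the radical or the acid, and worm membranes match the dense polymers. Expect little or no rescue, with dauers staying around 85%, which could persuade you that arachidonate has no role.

It does have one: the same concentration of methyl arachidonate reduces dauer formation. We know that from the worms themselves, and better permeability remains a presumption. Since milling is hardly open to you, please switch to the methyl ester. Don't substitute the sodium salt, which will probably behave like the acid. Dissolve the ester at 100 mM in ethanol, stir 5 µL into each plate's bacteria just before seeding, and give controls equal ethanol. Then look for fewer dauers, allowing that rescue may be partial.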